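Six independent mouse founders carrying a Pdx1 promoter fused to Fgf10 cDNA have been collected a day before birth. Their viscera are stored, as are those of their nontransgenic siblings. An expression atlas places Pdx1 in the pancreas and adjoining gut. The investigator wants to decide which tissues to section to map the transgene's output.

Late expression depends on which cells once activated the promoter and what became of them.

Suppose an organ starts with N expressing cells, which multiply at rate g and switch off at rate s. After time t, about N × exp[(g − s)t] remain. An atlas records normal development, in which a faint population with s above g disappears. A cargo that maintains progenitors can reverse that inequality.

Lung has weak early PDX1 and responds to FGF10, so it must be sectioned alongside the gut. This mechanism is inferred, and co-staining for FGF10 and lingering PDX1 tests whether it fits.

Surviving producers may be clustered, while their secreted product travels. One lobe can therefore be deformed while its neighbors look normal, and picking one of five at random would then miss it four times in five. Hence, examine all five separately by transgene-specific RT-PCR and multilevel in situ hybridization, against nontransgenic siblings.

Finally, taking malformation frequency as roughly one half, six founders give a 1 − 0.5^6, or 98%, chance of showing it. Recurrence argues against integration effects.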